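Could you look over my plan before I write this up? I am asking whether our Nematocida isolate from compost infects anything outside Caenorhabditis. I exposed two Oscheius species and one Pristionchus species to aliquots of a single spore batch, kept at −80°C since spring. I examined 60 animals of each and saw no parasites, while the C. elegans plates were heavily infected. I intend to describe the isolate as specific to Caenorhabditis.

That description could turn a weak host into a non-host. Spores kept at −80°C can stop infecting marginal species and still infect C. elegans, so your control does not validate the negatives. Support for this effect is limited, but the precaution is cheap.

Return the isolate to live culture, and time your larvae for purification day. Filter out worms and eggs, count the spores, and plate them that day without freezing. This is the change that matters most.

Divide the preparation equally among C. elegans and at least two strains of each test species, with additional higher-dose and spore-free plates. Hold them at 23°C, look for meronts and spores at about 72 hours, and revisit negatives at 120 hours. Aim for three rounds, purifying anew each time and recording spore age.

If only fresh spores infect a species, call it weakly susceptible. If it stays clear, report no infection detected. Zero among 60 gives a 95% upper bound of about 3/60, or 5%, for that inoculum alone.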